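A cysteine on the inner face of a membrane transporter can remain untouched in cells bathed in a supposedly permeant modifying reagent. Too little crosses the membrane, so modification seems to have little effect on binding. With enough detergent to admit the reagent, inhibition can become complete.

Fungal walls pose a similar difficulty. A dissolved radical should boost their magnetic resonance signals, yet soaking intact fungus in it can achieve nothing, probably because it cannot approach the tightly packed polymers. Grinding the fungus in the solution brings the enhancement.

In both, surrounding a specimen with an agent is no guarantee of delivering it, and failed delivery reads as a feeble response.

**Exercise**

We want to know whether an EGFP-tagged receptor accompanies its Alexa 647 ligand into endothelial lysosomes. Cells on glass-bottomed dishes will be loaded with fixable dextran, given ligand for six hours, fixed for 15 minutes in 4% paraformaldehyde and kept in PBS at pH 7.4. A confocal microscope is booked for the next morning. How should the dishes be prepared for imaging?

**Solution**

The molecule of interest lies behind membranes, while the buffer is outside them. EGFP is mostly dark at lysosomal pH, so the buffer must get to it, as the reagent must get to the cysteine and the radical to the wall. Fixation and neutral storage can leave lysosomal GFP undetectable, although retained acid is only a plausible explanation. Ligand without green would then wrongly suggest that the receptor had recycled or been destroyed.

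Permeabilize at neutral pH before drawing either conclusion. Grinding would erase the locations we need, so use detergent. Treat half the fixed dishes with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image all dishes in neutral buffer at identical settings, including no-ligand and untransfected controls, and compare background-subtracted GFP in dextran-positive compartments. Signal that emerges with saponin was there but masked. If none emerges, try anti-receptor staining and lysosomal protease inhibitors, since detergent cannot restore a digested tag.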